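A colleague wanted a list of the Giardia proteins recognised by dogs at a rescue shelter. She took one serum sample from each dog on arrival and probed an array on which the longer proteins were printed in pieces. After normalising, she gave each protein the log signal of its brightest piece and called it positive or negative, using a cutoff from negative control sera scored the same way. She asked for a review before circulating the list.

The scoring is sound. Taking the brightest piece causes trouble in comparisons across ages or visits, when one piece is high from the outset and stays there while the others change. That calls for checking whether the pieces move together and, if change is masked, averaging all their log signals. Here each dog was sampled once, and the question is simply whether a protein is recognised. Convincing binding to any piece answers that, whereas averaging could dilute a response confined to one region. She should keep the maximum and circulate the list.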